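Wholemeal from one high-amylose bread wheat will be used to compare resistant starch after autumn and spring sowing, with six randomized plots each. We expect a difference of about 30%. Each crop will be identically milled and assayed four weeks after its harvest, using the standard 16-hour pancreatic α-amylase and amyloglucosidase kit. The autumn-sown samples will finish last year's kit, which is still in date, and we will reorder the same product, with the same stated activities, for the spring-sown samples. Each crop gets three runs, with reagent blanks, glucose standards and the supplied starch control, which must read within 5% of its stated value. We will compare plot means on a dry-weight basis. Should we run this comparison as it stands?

The assay measures glucose from starch that survives 16 hours of digestion. Resistant starch is therefore defined partly by the enzymes: weaker digestion leaves more behind and reads as a more resistant flour.

Randomized plots address field variation, while identical milling, equal storage time and dry-weight reporting address sample handling. However, every autumn sample meets the old kit and every spring sample the new one. Any kit difference enters the result as a sowing effect, and neither six plots nor three runs can average it away.

Matching labels and a valid expiry date do not establish equal working activity. Pancreatic α-amylase is a biological preparation that can vary between lots and decline in storage. Reagent blanks and glucose standards check only background and glucose detection, so the protection rests on the starch control.

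That control would suffice if it responded to enzyme strength as the wholemeal does. But a control whose digestible fraction is exhausted well before 16 hours can read almost the same with either kit. High-amylose wheat starch may still be digesting steadily at that point, making its residue much more sensitive. For illustration, digesting 87% of the starch instead of 90% raises the residue from 10% to 13%, which is the entire expected 30% difference. Such a shift is unmeasured here, but it could create or conceal the effect while the control stays within 5%.

The comparison should therefore not run as it stands. Order the new kit early, in sufficient quantity from one lot to assay both crops at their four-week points. Because that lot will still age between harvests, include in every run an aliquot of a single batch of this wholemeal, stored sealed and frozen, to reveal any remaining drift.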